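Bafilomycin has one job in an autophagy experiment, which is to stop cells digesting their recycled material so that we can see how much accumulates. But it also turns up a signal that starts the process, probably by generating oxidants. Use those cells as your baseline, and you can underestimate the response to starvation.

Or take fluorescent beacons, which bind an RNA so that you can count it in living cells. Give enough and, in some cell lines, you get more of that RNA, probably because it lasts longer. Both methods have a hand in their own result, and you discover it by leaving the reagent out.

Now let's design a heart experiment.

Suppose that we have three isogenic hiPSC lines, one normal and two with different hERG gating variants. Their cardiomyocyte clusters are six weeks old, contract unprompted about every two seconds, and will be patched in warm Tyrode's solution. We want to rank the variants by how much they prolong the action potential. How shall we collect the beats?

Many of you will want to pace, since duration depends on rate. But pacing is our bafilomycin, brought in to control one thing while changing another. You couldn't deduce the details from the analogy. A stimulus can hide prolongation, probably because it fires the cell before differences in late-diastolic voltage have developed. One variant may be masked while the other isn't, so even the ranking could be wrong.

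So collect the equivalent of the drug-free sample first, with 1–2 minutes of spontaneous beating and no holding current. Average ten or more beats for duration, take-off potential and upstroke velocity. If the longer-duration line beats more slowly, compare overlapping cycle lengths. Then pace for about a minute at 1 Hz, and try slower rates. Rank the variants in both modes and report capture, because faster pacing selectively removes the most prolonged clusters.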